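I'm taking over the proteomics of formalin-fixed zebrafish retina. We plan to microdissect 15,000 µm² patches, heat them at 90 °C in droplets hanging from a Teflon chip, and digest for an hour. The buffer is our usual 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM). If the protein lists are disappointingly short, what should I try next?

This recipe guards against losses to vessel walls, yet my samples will barely touch a wall. When a safeguard has little to prevent, its side effects can outweigh its benefit.

My instinct would be to add more DDM, but a small patch of Teflon probably adsorbs little protein. With fixed tumour tissue in hanging droplets, identifications can be highest without DDM and fall as it rises, for unknown reasons. If retina behaves similarly, I'd shorten my lists further and blame the fixation.

That is only a suspicion, especially as other labs' results are mixed, so my next experiment will test removing the detergent. I'll use 13 µL of 25 mM TEAB with zero, 0.02% and 0.1% DDM, taking five matched patches per condition and searching each condition separately. Unless DDM improves identifications or reproducibility, I'll continue with plain buffer.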